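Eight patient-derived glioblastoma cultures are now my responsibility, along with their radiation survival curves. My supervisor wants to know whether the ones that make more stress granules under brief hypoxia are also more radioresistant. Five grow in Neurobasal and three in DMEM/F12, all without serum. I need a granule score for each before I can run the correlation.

If I score them as they grow, I may end up ranking their media. Pyruvate can inhibit hypoxic granule formation, and both contain it, at about 0.23 mM in Neurobasal and 0.5 mM in DMEM/F12. I will rinse every culture into serum-free, pyruvate-free high-glucose DMEM with glutamine, wait an hour, apply an hour of hypoxia and fix at once. Little is known about how general this inhibition is, so each culture first gets hypoxic and normoxic tests in its own medium, the replacement, and the replacement with 1 mM pyruvate.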